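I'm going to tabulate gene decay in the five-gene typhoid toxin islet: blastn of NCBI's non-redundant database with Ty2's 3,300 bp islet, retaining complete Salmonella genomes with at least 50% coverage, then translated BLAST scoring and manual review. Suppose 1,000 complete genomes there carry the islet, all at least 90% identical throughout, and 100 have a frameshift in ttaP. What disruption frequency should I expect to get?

Let's start with what BLAST was built for: finding related sequences that share short exact matches and enough surrounding similarity to extend an alignment. With only Ty2 as our query, we might worry about missing divergent islets and counting mainly its close relatives. But we have at least 90% identity across 3,300 bp, which supplies plenty of seeds. We would need considerably greater divergence to lose genomes. A frameshifting indel of a base or two just opens a small gap, so disrupted islets pass our 50% coverage filter as readily as intact ones.

Next, translated scoring relies on a continuous reading frame. Our frameshifts break that, giving shortened matches or matches split between frames, which is the signal we want. A shift near the end of ttaP might barely lower the score, but our manual review can pick it up from the nucleotide alignment.

Finally, we are using a search tool as a census, so we need every genome returned. Could a non-redundant database collapse identical islets? Merging applies to whole identical records, so different chromosomes sharing an islet remain separate. We do need the maximum number of target sequences comfortably above the number of hits, say 5,000, since the web default of 100 would return only the closest matches.

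With the full hit list, we should recover essentially all 1,000 genomes and find the 100 frameshifts, giving a ttaP disruption frequency of about 10% among these islet-carrying complete genomes.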